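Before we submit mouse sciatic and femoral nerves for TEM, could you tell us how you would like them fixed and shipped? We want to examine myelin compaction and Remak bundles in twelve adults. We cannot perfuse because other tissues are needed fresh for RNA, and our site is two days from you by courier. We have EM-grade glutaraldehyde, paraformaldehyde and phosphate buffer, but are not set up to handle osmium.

Immersion fixation works well for these nerves, and we will do the osmium step here. On the day, prepare 2.5% glutaraldehyde and 2% paraformaldehyde in 0.1 M phosphate buffer, pH 7.4.

Dissect one mouse at a time, ideally fixing the nerves within five minutes of death while a colleague collects the RNA tissues with separate instruments. Take 5 to 10 mm of mid-thigh sciatic nerve and both femoral branches, since the sensory branch is rich in Remak bundles. Sample the same level each time and handle only the ends, because pinching or stretching can mimic poor compaction.

Lay each nerve straight on card, mark the proximal end in pencil, and let it adhere for a few seconds. Immerse in at least 2 ml of fixative for two hours at room temperature, then overnight at 4°C. Rinse three times for ten minutes in phosphate buffer.

Ship that day in individually labelled screw-cap tubes filled completely with buffer, bagged with absorbent material. If dispatch is delayed, the nerves can wait several days in cold fixative. Use an insulated box with refrigerated gel packs, and avoid frozen packs or dry ice, as freezing ruins ultrastructure.

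Please send them on a Monday or Tuesday, and email the tracking number with a list of animal IDs, nerves, sides and fixation times.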